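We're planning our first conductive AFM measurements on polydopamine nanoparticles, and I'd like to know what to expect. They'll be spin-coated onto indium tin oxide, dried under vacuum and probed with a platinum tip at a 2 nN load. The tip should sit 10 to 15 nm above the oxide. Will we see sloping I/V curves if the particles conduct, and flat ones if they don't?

The second half of that prediction assumes that a few extra nanometres between two conductors will shut off every route except the one through your sample. If another route remains open, both possible answers produce a signal, and the test leans towards yes.

Tunnelling from your tip to the oxide should indeed be negligible. With mineral particles on conductive supports, however, insulators can still appear to conduct at heights approaching 20 nm. This leakage has no established mechanism, and the evidence is mixed, with some setups going quiet at just a few nanometres. I can't say that it will occur with polydopamine, but your geometry is similar enough to suspect it. You could see convincing slopes either way, and claim a property that the polymer lacks.

Alongside your sample, prepare two reference slides from the same oxide, one with insulating particles such as vaterite and one with gold particles. Have both span about 5 to 30 nm, and dry and measure everything alike. For every sweep, take the height from the tip's contact position, since a soft particle may stand much lower than its diameter. Then plot dI/dV near zero bias against that height. Credit the polydopamine with a slope only where the insulator has fallen to the noise and the gold stays high. If your particles are too low for that, move to a thicker, continuous film.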